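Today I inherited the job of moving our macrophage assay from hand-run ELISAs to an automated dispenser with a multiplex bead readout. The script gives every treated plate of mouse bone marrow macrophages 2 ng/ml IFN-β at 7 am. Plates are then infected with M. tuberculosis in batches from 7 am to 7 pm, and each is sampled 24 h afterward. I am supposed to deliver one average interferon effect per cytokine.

I must schedule each dose relative to that plate's infection. As scripted, the first batches should show reduced IL-12p40 and TNF-α, while batches waiting 8–12 h should show increases. Averaging could hide both, and IL-10 would look reassuringly elevated throughout.

I will program 0 h and 10 h leads within each batch, divide by matched untreated infected wells, and report two ratios per cytokine. The reversal is not widely confirmed, so I will check that the p40 ratios fall on opposite sides of one in independent runs.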